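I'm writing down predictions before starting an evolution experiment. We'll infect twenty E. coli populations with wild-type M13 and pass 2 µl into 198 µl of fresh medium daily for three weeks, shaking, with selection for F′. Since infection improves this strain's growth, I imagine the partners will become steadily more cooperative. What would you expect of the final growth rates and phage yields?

Your prediction assumes that a helpful resident will be passed down reliably. But benefit and inheritance are separate matters, and an element that cells can survive without may drain from a population if divisions keep producing offspring that lack it.

In established M13 infections, copy number and output both fall, and phage-free daughters appear. Probably for that reason, though resistance remains possible, I'd expect many of your populations, quite possibly most, to yield no phage at the end. Selecting for F′ won't be enough to prevent it. They may well still grow fast, so you could read a vanished phage as one that had evolved restraint.

To keep a partnership to study, mix in about 1% uninfected ancestor at every transfer. Grow it overnight from frozen stock, dilute it 1:100, and substitute 2 µl of that for 2 µl of your medium, correcting for any difference in culture density. Do likewise for uninfected controls. This can maintain the phage, although it also adds horizontal transmission, which your interpretation should acknowledge.

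Then check every population each fifth passage and on the last day. Spot 2 µl of cell-free filtrate on an overlay of susceptible ancestor, and use PCR on negative populations to look for genomes that remain.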